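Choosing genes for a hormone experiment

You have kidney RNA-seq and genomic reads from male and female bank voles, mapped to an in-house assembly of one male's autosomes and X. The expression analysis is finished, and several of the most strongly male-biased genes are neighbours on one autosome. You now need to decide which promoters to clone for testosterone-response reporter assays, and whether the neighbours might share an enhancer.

Possible cause: Females may lack these genes altogether. Assemblies from males can incorporate long Y segments into other chromosomes, and ranking by fold change puts their genes at the top without any hormonal regulation.

Diagnosis: Use the DNA reads, because RNA cannot distinguish a silent gene from an absent one. Normalise every vole to its autosomal coverage and turn off filters that remove uncovered sites. Plot the female-to-male depth ratio in windows along all chromosomes, and average it per unplaced contig. Expect about 1 on autosomes and 2 on X-specific sequence. Flag stretches below about 0.3 as potentially Y-derived. Check that the pattern holds in each individual, then verify it with PCR, looking for a product in males alone.

Remedy: Remove confirmed blocks from the autosomal and X gene lists, rerank, and choose promoters from what remains. Pursue the shared enhancer if the cluster has equal DNA depth in both sexes.

Limit: Some genuine Y escapes this threshold. Test any gene with strictly male expression by genomic PCR before cloning it.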